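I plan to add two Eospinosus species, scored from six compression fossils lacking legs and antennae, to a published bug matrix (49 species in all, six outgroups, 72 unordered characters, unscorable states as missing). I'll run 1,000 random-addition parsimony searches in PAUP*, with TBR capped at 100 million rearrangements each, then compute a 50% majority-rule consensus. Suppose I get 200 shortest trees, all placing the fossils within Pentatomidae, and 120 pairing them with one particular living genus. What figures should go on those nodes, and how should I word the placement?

The 120 of 200 is the figure to handle carefully, because it counts equally short trees and does not measure support. Label the node uniting Pentatomidae, including the fossils, 100%, and the pairing with the living genus 60%, identifying both as consensus frequencies. That pairing collapses in the strict consensus, which is unsurprising for fossils missing their appendage characters.

Could the search cap or parsimony itself be producing this pattern? With 49 species, a full round of TBR on one tree involves very roughly 100,000 rearrangements, so the cap allows about a thousand rounds per replicate. Across 1,000 starts, missing shorter trees is unlikely. Parsimony is also a standard criterion for this kind of matrix, and nothing described suggests that it is misleading you.

I would write: "Parsimony analysis places both Eospinosus species within Pentatomidae in all 200 shortest trees. They are sister to genus X in 60% of these trees, but equally parsimonious alternatives leave their closest relatives within the family unresolved."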